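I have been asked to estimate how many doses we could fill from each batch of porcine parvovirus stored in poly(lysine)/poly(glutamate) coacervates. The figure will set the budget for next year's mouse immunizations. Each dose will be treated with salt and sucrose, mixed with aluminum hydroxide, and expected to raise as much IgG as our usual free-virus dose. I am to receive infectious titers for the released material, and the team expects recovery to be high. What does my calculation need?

Ordinarily I would divide recovered infectious units by units per dose, but that assumes equal doses raise equal antibody. Here they do not: coacervate-derived parvovirus gives less IgG than free virus even without heating. I would be promising a response that the titers cannot support, and I have no fixed correction factor to apply.

I need an unheated immunization first. I will request coacervate-derived virus, free virus in buffer and free virus in the identical salt and sucrose solution, with antigen and alum matched, plus polypeptides alone. From serum dilution curves against native antigen, I will calculate geometric mean titer ratios, coacervate over each free-virus control, with confidence intervals. Those ratios describe the response at that dose, so I cannot simply convert them into extra virus per injection.

The salt and sucrose control also affects spending. If the solution alone lowers IgG, we should try exchanging it before buying different polypeptides. I will mark the budget provisional and fix the dose count once a preparation and dose meet our antibody target.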